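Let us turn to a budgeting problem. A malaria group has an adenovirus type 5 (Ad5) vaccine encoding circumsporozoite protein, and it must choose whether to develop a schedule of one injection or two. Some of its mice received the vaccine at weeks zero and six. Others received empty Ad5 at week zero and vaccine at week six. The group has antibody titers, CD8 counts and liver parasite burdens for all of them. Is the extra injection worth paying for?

Most of you would subtract one group from the other and weigh that gain against the cost. But neither group received the single-injection schedule. In mice, earlier Ad5 usually weakens or wipes out antibody and CD8 responses to whatever Ad5 encodes next. Your subtraction probably counts that handicap as a benefit, and you could fund a dose that adds little.

So rerun both groups alongside mice given buffer and then vaccine, with buffer-only mice as the challenge baseline. Match dose, route and timing. Base the decision on the mean log response after two vaccinations minus that after buffer and vaccine.

Then take empty-first minus buffer-first. That is the vector's own effect, and it needs separate two-sided confidence intervals for antibodies, T cells and parasite burden. Why two-sided? Antibodies occasionally go up, as with epitopes displayed on the capsid fiber or, for reasons nobody knows, Friend virus antigens. Laboratories disagree even on similar schedules, so establish the direction in your own mice before spending the money.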